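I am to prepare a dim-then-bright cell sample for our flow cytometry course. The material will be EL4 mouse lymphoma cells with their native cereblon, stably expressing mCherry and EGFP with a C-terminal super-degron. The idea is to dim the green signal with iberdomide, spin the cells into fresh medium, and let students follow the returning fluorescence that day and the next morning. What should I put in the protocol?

My instinct is to write down 1 μM, since mouse cereblon responds poorly to this drug. But I need the green signal to come back and stay, and that makes the dose my main decision. After 1 μM, or even 0.1 μM, this reporter climbs at 3 h after washout and sinks again at 6 h. The students would watch their recovery reverse.

Could I just wash again two hours later? The evidence there is only anecdotal, but a second wash doesn't stop the drop. Perhaps drug seeps back out of the cells, though I don't need to settle that to avoid the problem.

At about 10 nM, I lose very little. The half-life is roughly 20–40 minutes, nearly as short as at 1 μM, and around 10–15% of the signal remains instead of 5–10%. After washing, I can expect about 70% of the original brightness within 3 h and much the same the following day.

Here is how I will rehearse it:

1. I will split one culture into vehicle, 10 nM and 1 μM flasks, match the solvent, and record starting fluorescence.
2. I will incubate them for 6 h.
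3. I will pellet and wash all three in the same way, then resuspend them in drug-free medium.
4. I will sample immediately and at 3, 6 and 24 h. I can't skip the 6 h tube, because both doses look encouraging at 3 h.
5. I will plot EGFP and mCherry separately against vehicle, so that a shift in red can't pass for a change in green.

The handout should say that recovery is partial, or students will think they washed badly. I am writing 10 nM into the protocol, with an expected plateau near 70%.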